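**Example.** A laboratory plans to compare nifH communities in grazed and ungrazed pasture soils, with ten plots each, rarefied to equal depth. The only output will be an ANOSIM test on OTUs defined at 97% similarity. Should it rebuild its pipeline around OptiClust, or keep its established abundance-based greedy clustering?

Uneven library sizes might seem a threat, but rarefaction deals with them. What invites caution is reducing a functional gene's variety to bins. When sequences are very diverse, abundant ones can absorb distinct neighbours, probably masking changes among them. For nrfA, greedy clustering can coarsen names and make PERMANOVA contrasts unstable, so OptiClust is preferred, along with clade-prefixed lineages for naming.

This laboratory, though, has the less diverse nifH. The available evidence, while limited, is that clustering choice matters little for this gene, and little for ANOSIM. No names are being assigned, so conflicts between gene and host trees cannot enter either.

It should keep the greedy pipeline, cluster at 97%, and run ANOSIM as planned.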